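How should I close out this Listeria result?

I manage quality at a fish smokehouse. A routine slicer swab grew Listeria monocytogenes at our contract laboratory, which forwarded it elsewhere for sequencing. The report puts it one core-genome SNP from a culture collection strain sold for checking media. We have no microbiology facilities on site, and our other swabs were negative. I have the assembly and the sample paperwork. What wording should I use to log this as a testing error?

Most people would void the result on seeing that match, but it does not establish an error. Descendants of the Salmonella control ATCC 14028 circulate outside laboratories with core genomes indistinguishable from stocks. Evidence beyond that lineage is thin, so check whether your Listeria behaves similarly.

Find its closest public genomes and confirm their sources, dates and places with submitters. Recovery by independent laboratories that do not use the strain would support circulation.

Above all, ask both your laboratories which controls they ran and when. Contamination is unlikely if neither holds this strain, and more plausible if someone handled it alongside your swab.

Send fresh slicer swabs to an independent laboratory, and request reculture of any original material. Resequencing would simply reproduce an earlier contamination.

Have the whole assembly compared with the reference, excluding stray DNA and sequencing controls. Engineered markers point to a laboratory, extra natural plasmids or prophages favour life outside, and finding neither is uninformative. Review ingredients and staff laboratory connections too.

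Until then, log "positive, source unresolved" and follow your normal corrective actions.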